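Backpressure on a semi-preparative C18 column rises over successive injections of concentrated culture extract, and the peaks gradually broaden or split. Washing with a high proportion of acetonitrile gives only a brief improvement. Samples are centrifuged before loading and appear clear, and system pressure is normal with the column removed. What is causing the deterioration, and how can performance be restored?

The likeliest cause is extract accumulating on the inlet frit and the first few millimetres of packing. Clear supernatants still contain colloids, proteins, polysaccharides and lipids, which lodge there or precipitate on meeting the mobile phase. This raises pressure and makes flow uneven, splitting peaks. Acetonitrile removes some hydrophobic material but can precipitate proteins and polysaccharides. Less likely is an inlet void, caused by pressure shocks or operation outside the column's pH range.

If you use a guard, remove it and recheck the pressure, since a new cartridge may be all you need. Otherwise, disconnect the detector, reverse the column if the manufacturer permits, and wash to waste at a quarter to half the normal flow. Use about ten column volumes each of 5% acetonitrile in water to remove salts, 50% isopropanol with 0.1% TFA for proteins, and neat isopropanol for lipids. Ten volumes is roughly 130 mL for a 250 × 10 mm column. Isopropanol is viscous, so watch the pressure and warm to 40 °C if possible. Return through acetonitrile to your starting conditions in the normal direction, then run a blank and a standard.

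If pressure and peak shape recover, it was fouling. If pressure stays high, try 6 M guanidine hydrochloride if permitted, flushing thoroughly with a mostly aqueous, salt-free eluent before and after, or have the inlet frit replaced. If pressure recovers but the standard still splits, the bed is probably damaged and the column needs repacking or replacing.

To prevent a recurrence, clean the extract on a C18 solid-phase extraction cartridge, eluting with only enough organic solvent to recover your product. Evaporate or dilute to the starting mobile phase composition, let it stand for 30 minutes, then centrifuge and pass it through a low-binding 0.2 µm filter. Filtering last catches material that would otherwise precipitate on the column. Use a guard, and change it when pressure rises by 10 to 20%.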